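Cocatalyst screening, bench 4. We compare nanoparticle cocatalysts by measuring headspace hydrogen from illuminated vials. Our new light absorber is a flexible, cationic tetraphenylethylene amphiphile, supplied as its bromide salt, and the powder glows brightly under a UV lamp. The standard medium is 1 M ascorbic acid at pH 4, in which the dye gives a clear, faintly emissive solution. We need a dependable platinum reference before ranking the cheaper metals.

1. Titrate sodium iodide into the dye in this medium until fluorescence quantum yield rises and levels off, then confirm particles by microscopy. Such dyes work when aggregation restricts their motion. Molar ascorbate can keep them dissolved despite its ionic strength, whereas charge-diffuse iodide pairs with the headgroups. Bromide is much less effective.

2. Start with 0.1 mM dye and 3 nm platinum particles at about 8 µM platinum. Add 25 µL of 1 M sodium iodide per millilitre of final mixture, adjusting to your titration. Platinum still makes hydrogen with iodide present.

3. Mix quickly and never anneal. Heating and slow cooling can cost about tenfold in activity, which could swamp the differences between metals.

4. Purge with nitrogen and stir under white light at 100 mW/cm².

5. Include a vial with water replacing the salt, and test both fractions of a filtered, reacted suspension. Activity should require assembly and follow the solid.

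These amounts and the annealing penalty come from one dye family, so check them with ours.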